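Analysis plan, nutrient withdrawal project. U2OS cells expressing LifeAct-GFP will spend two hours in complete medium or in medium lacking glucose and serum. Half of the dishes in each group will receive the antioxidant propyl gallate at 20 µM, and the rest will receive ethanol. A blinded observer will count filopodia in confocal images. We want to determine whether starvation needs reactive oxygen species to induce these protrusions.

Propyl gallate will not decide this question. It raises counts in starved cells, probably by mimicking superoxide dismutase and supplying more of the signal, extracellular H₂O₂. Our primary comparison will therefore be starvation with and without 60 µg/mL catalase, which destroys H₂O₂. We will also give fed cells 0.2 mM H₂O₂ for two hours and give starved cells propyl gallate plus catalase. We will infer H₂O₂ mediation if catalase suppresses induction and peroxide reproduces it. Cancellation of the propyl gallate increase by catalase will strengthen that inference.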